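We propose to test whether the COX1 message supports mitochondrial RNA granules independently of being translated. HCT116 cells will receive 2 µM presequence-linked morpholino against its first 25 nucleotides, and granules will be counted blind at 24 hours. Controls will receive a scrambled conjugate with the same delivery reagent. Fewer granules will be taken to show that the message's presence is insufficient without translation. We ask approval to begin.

Stress from delivery is the usual complaint, but both groups receive the same reagent.

My reservation is that the design claims to remove a molecule's activity while preserving the molecule, and never verifies the second half. Cells may not retain an RNA that they cannot use. If COX1 mRNA disappears here, granules that need only its presence could dissolve, and the authors would wrongly conclude that they need translation.

Morpholinos don't cut RNA, but one blocking COX1 can still lower that transcript swiftly and substantially in human cells. The proposed dependence on translation is uncertain, since ribosome inhibitors behave differently in different labs.

Before approval, the authors should label new mitochondrial proteins under emetine and measure COX1 mRNA at 3, 8 and 24 hours, against nuclear and untargeted mitochondrial references. They should add a morpholino binding around nucleotide 200, verified to spare translation. Granules should be scored when synthesis is blocked and the message is still near control levels. If no such interval exists, this reagent cannot separate the two explanations.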